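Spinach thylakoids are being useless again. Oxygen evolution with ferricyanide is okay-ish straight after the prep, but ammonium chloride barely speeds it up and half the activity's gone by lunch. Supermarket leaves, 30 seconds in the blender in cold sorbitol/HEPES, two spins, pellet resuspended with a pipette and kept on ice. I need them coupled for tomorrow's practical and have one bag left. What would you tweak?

I'd handle them more gently first. A weak ammonium chloride response suggests they're already leaky, and the long blend and pipetting are the likeliest culprits, followed by tired leaves and a buffer lacking magnesium.

- Keep the bag cold and dark overnight, and prep as close to class as possible. Use half, choosing crisp leaves and removing the midribs, so you have a second attempt.
- Blend for two or three 3-second bursts in slushy 0.33 M sorbitol, 50 mM HEPES-KOH at pH 7.6, 5 mM MgCl₂, 10 mM NaCl, 2 mM EDTA and 0.1% BSA. The BSA, ideally defatted, binds fatty acids that uncouple the membranes.
- Filter through muslin without squeezing, spin cold at about 2,000 g for 4 minutes, and wash once.
- Resuspend with a soft paintbrush to 1 to 2 mg chlorophyll per mL. Keep aliquots dark on ice and dilute only in the electrode, since concentrated stocks last much better.

Before class, test about 20 µg chlorophyll per mL with 1 mM ferricyanide in saturating light at pH 7.6, then add 5 mM ammonium chloride. Doubling the rate is plenty for teaching. Check the lamp by moving it closer: if the uncoupled rate rises, dim light was hiding some of the effect.

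If the starting rate is fast and barely changes, they're still leaky, so blend the remaining leaves even more briefly. If both rates are slow, dilute an aliquot in 5 mM MgCl₂ for 30 seconds, then add an equal volume of double-strength assay buffer. A gentler prep leaves more intact chloroplasts, which exclude ferricyanide until burst. If that doesn't help, suspect the leaves, and grab fresh bunched spinach or pea shoots if you can.

Run the coupling experiment first and save a good morning trace. Should the prep fade, students can analyse that and still measure light dependence and DCMU inhibition, which both work in uncoupled thylakoids.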